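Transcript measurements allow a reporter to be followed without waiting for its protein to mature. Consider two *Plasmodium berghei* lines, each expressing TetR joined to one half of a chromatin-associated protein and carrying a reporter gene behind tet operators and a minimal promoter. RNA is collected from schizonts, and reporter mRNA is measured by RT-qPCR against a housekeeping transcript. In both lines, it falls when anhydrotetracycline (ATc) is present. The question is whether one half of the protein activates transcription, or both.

Answering this requires a third line that expresses only TetR. In *P. berghei*, the bare repressor can itself promote expression, and ATc shuts that off along with any effect of an attached domain. Either half, or both, could be inactive and still give the observed fall.

Integrate all three constructs as single copies at one locus, keeping the promoters and reporter identical, and verify similar amounts of TetR protein. Harvest them at the same stage, with and without ATc, including wild-type and no-reverse-transcriptase controls for background.

Convert the normalised results to linear quantities. For each half, use untreated samples to calculate (fusion − wild type) / (TetR-only − wild type). Wild type has no reporter transcript, so this usually reduces to fusion divided by TetR-only. Where TetR-only is barely detectable, report the difference between them. That may happen, because the baseline has been established for only one reporter design.

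A half is active when its line significantly exceeds TetR-only across independent experiments. One that matches TetR-only makes no detectable contribution, however completely ATc silences it. Present the drug response separately, as a measure of regulation.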